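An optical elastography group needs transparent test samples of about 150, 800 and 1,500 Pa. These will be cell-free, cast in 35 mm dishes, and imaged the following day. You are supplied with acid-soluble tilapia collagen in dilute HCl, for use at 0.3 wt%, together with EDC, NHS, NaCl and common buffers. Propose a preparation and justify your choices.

Model answer: Crosslinker toxicity does not limit the design, as the samples contain no cells. The difficulty is that two concentrations must be chosen to control one property. In such systems, the balance between reagents can change the shape of the dose response, so it should be settled before doses are picked.

For this collagen, the commonly used NHS:EDC ratios of 0.5–1 give a nonlinear response. This is known from observation, and its cause is not. Samples made by scaling such a recipe could be off target, and the discrepancy be blamed on the instrument.

I would keep NHS at one tenth of the EDC molarity, and use 22, 50 and 100 mM EDC for about 145, 780 and 1,490 Pa. These doses lie on the steadily rising part of the curve, above the unstable gels made at 10 mM and below the plateau. I would mix the solutions cold with equal NaCl, omit neutralizing buffer to preserve clarity, and set 2 mL per dish overnight at 25 °C. Duplicates would be verified by parallel-plate rheometry at 37 °C after 24 hours.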